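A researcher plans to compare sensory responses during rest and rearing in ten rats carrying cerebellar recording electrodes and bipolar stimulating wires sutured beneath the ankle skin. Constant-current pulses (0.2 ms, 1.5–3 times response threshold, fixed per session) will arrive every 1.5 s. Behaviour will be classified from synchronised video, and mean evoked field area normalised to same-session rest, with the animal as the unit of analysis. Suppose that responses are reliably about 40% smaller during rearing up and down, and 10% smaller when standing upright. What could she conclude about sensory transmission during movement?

If the conclusion proved wrong despite clean video scoring and stable resting responses, the likeliest hidden step would lie between delivering current and exciting nerve fibres. Constant current compensates for impedance changes, but not for wires moving relative to nerves. At 1.5–3 times threshold, recruitment need not be saturated, so ankle movement could weaken the input reversibly, and normalising to rest would not reveal it.

To explain this result, however, displacement would have to remove enough input to cut the response by 40%, consistently across separately implanted rats, during both ascent and descent, and then largely resolve while the ankle remains loaded in the upright posture. Sutured wires move largely with the skin they stimulate, and residual shifts should vary with placement, increasing recruitment in some animals and reducing it in others. A shift confined to the transitions is possible, but fits less naturally than the well-established suppression of sensory pathways during active movement. The small upright reduction is much more vulnerable to a modest postural effect.

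She could therefore conclude that ankle-evoked cerebellar responses are phase dependent, falling by about 40% during the moving phases of rearing and largely recovering when upright. Movement-related gating of transmission is the likeliest interpretation, while the 10% change deserves little mechanistic weight. The recordings do not locate the gate or show that all sensory input is suppressed. To state a central origin as demonstrated, she would need to show that the peripheral nerve volley stays constant across phases.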